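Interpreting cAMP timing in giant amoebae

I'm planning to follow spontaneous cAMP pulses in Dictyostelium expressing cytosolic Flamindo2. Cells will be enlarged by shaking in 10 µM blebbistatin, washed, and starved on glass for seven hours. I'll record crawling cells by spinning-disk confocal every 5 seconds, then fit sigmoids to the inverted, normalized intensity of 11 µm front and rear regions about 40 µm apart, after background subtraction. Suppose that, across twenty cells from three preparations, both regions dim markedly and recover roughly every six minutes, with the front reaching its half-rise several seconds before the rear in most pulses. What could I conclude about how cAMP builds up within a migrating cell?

Blebbistatin does more than block cytokinesis: it weakens rear contraction, fluoresces and becomes phototoxic under blue light. However, its inhibition is reversible, and washing followed by seven hours in buffer should leave little of it or its solvent. Continued crawling and six-minute pulses argue against substantial damage.

Flamindo2 also reports how much cytoplasm is in the optical section, so protrusion or rounding on the glass could shift a fitted midpoint. Normalization removes steady concentration differences, and erratic movement is unlikely to produce marked, periodic dimming at both ends. Pulse-linked shape changes could bias a small lag, which a co-expressed red volume marker would reveal.

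Starvation matters more for interpretation, because it makes cells relay extracellular cAMP and crawl towards incoming waves. At roughly 5 µm per second, a wave takes about eight seconds to cross 40 µm, enough to explain your whole delay.

You could reasonably conclude that cytosolic cAMP rises throughout these giant cells, typically first at the front. That would not establish that the front is intrinsically quicker to make cAMP, or that cAMP spreads internally from there. To test for intrinsic polarity, see whether the lead survives rapid, uniform stimulation, such as uncaging extracellular cAMP.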